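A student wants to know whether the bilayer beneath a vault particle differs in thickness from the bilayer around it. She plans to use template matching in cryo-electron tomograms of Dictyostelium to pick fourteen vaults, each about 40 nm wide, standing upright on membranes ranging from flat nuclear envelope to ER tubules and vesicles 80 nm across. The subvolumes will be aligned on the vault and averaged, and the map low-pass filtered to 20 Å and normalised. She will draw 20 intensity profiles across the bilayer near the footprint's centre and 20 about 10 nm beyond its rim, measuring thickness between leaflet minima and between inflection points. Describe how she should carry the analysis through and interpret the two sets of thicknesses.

I first ask whether averaging treats the two regions equally. Aligning on the vault brings the membrane directly beneath it into approximate register, but the membrane farther out follows each organelle's shape.

Her outer profiles lie about 30 nm from the axis. On a vesicle of 40 nm radius, the membrane there has dropped roughly 13 nm below its central height and tilted nearly 50 degrees, while flat envelope has done neither. Even if I measure from the vault's rim, the drop is about 8 nm. Leaflets are only 3 to 4 nm apart, so she would be superimposing bilayers displaced by more than their own thickness.

I expect the outer bilayer to become fainter and broader, probably widening the inflection-point distance, while its minima shift or merge. That could easily swamp a real difference of a few ångströms. Filtering and normalising cannot undo it, and more particles would not remove it. Her 40 profiles would also just resample one map.

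So I would not interpret a difference in this average as a thickness change, since uniform bilayers would probably also look thinner beneath the vault. She should measure each particle's membrane along its local normal, or align inner and outer patches separately on the bilayer, matching their orientation to the missing wedge. She should then compare the fourteen paired differences and run vault-free sites of similar curvature through the same procedure. Only a difference exceeding those controls supports altered thickness. If individual leaflets cannot be resolved, the question remains open.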